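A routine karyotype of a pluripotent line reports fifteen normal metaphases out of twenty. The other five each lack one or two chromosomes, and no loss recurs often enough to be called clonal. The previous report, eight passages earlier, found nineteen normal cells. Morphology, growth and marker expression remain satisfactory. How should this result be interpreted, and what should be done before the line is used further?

This is most likely a normal line with chromosomes lost during slide preparation. Overspread or ruptured metaphases give scattered losses, whereas true missegregation usually produces some gains too. A loss is only clonal when the same chromosome is missing from at least three cells, and a change from one abnormal cell in twenty to five is within sampling variation.

Five is still enough to justify one repeat before banking or any critical experiment. Routine culture can continue meanwhile.

- Ask the cytogeneticist whether those five spreads looked broken, whether other samples that day showed losses, and whether they can score another 30 cells.
- Submit a fresh, actively dividing culture, since recounting the same pellet cannot exclude a harvest problem. Shorter hypotonic treatment and gentler handling should reduce artefactual loss.
- If any chromosome recurs, request interphase FISH for it on about 200 nuclei, which avoids spreading artefacts. A normal SNP array won't settle this, because different losses in different cells average out.

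If the repeat is clean, use and bank the line, then retest about every ten passages. If losses persist in good preparations, or gains or a clone appear, return to an earlier normal bank and karyotype it after recovery. In that case, also review overgrowth, feeding intervals and recent medium changes. Good morphology and markers shouldn't sway that decision, since aneuploid lines often retain both.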